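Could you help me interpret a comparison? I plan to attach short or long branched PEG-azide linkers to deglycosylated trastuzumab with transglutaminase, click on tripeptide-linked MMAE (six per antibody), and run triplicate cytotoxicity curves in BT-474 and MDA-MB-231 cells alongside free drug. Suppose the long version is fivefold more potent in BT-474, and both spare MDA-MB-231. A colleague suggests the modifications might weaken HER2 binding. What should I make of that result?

For binding to explain the gap, the short conjugate would have to bind HER2 substantially worse than the long one. Transglutaminase attaches the linkers at Gln295 in the Fc, far from the antigen-binding loops at the Fab tips. Removing the neighbouring glycan affects Fc receptor binding, but should leave HER2 recognition essentially intact. Both conjugates also share the same deglycosylation, attachment site and drug load, so any general cost of modification applies to both. If bulk did interfere, you would expect the longer linker to suffer more, which is the opposite of your result. Weakened binding is therefore a very unlikely explanation.

Provided free MMAE kills both lines, the sparing of MDA-MB-231 supports HER2-dependent delivery with little premature drug release. I would read the fivefold difference as a real effect of linker design: the long version delivers active MMAE more effectively in BT-474. The likeliest reason is that the longer spacer gives lysosomal proteases better access to the tripeptide, although cytotoxicity curves do not measure that step directly.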